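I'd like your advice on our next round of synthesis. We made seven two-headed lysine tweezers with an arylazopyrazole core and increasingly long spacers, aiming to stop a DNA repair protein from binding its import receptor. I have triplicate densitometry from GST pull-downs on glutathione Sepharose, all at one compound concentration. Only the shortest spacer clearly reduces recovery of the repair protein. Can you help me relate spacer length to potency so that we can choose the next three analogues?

Please hold off on fitting that trend. Your spacers could be changing affinity for the resin, because divalent photoswitchable tweezers can bind glutathione Sepharose. An adsorbed inhibitor may be unavailable or may hold prey on the beads, so you could spend the next round optimising for low stickiness.

First, incubate each analogue with prey and beads lacking bait. If washing leaves yellow beads or compound-dependent prey, disregard its densitometry. Take all seven forward into a solution anisotropy assay.

Order the lysine-rich binding motif as a Cy5 peptide now, as synthesis takes time. With 50 nM peptide in PBS, titrate the receptor to a plateau and determine KD.

Next, give fresh peptide a fixed preincubation with each analogue. Start at 20 µM, provided all are soluble there, and prepare E and Z samples with 520 and 365 nm light respectively. Only then titrate receptor, supplementing its stock with the same peptide and analogue concentrations. Adding tweezers last can miss inhibition of a tight complex. Order would be irrelevant at equilibrium, so reread samples for drift.

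Fit the anisotropy to r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F). Here S = F + x + KD, F and x are total peptide and receptor, and r0 and rmax describe zero and saturating receptor. Monitor brightness, include a dye-only control and exclude aggregation, as dimming by itself proves no competition.

Plot apparent KD divided by uninhibited KD against spacer length, with confidence intervals. Don't label these values Ki or IC50. Design around the largest reproducible shifts and abandon spacers indistinguishable from solvent. Strong blockers may prevent saturation, leaving KD uncertain despite an excellent R², so add more receptor where possible.

Support for fine rankings is thin, and a peptide omits whole-protein effects. If several spacers remain tied, spread your three analogues across them.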